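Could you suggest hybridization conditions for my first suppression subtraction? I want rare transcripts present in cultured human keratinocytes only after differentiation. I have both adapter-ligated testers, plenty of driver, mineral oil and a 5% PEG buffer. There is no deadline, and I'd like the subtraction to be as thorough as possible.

"As thorough as possible" invites taking one step to its extreme, where the useful product often declines. Coatings meant to guide tooth enamel regrowth can look useless in very concentrated mineral solution, probably because uncontrolled precipitation swamps ordered growth.

Your temptation will be a very long first hybridization. It removes shared sequences well, but leaves too few single strands to build amplifiable hybrids afterwards. At constant PEG, exceeding about 18 hours can cost you the entire library.

You can have the long step provided you strengthen the second. Denature 10 ng of each tester separately with 60-fold driver in 5 µl, and hold at 68 °C for 45 hours. Combine without melting, add 2.5 µl of 55% PEG to reach 15%, and allow another 24 hours before end filling and PCR.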